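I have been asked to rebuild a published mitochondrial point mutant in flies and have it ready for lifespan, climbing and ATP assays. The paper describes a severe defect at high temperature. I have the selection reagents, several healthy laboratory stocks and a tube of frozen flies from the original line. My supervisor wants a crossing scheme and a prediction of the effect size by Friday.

My first instinct is to use our healthiest stock and confirm the target gene afterward. But that would reproduce only one position of the genome that gave the phenotype. The original might have carried another variant, harmless by itself, that the defect needs. CoI T300I is the warning: it kills in the heat alongside CoIII leucine 109, but the commoner proline rescues it. Checking my donors' health would reveal nothing, and later backcrosses to males could not bring in missing mtDNA.

So the frozen flies come first. I will sequence their whole mitochondrial coding region and that of each culture we own, drivers included. I will take the original maternal lineage if I can get it, or otherwise the closest match with any known required variant. That lineage supplies every mother, and transgenes arrive through fathers.

Afterward, I will verify the mutation, any required variant and homoplasmy, then pilot against donor controls in the same nuclear background.

Nobody knows how common these interactions are. Still, Friday's prediction must remain conditional until I have seen the sequence comparison.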